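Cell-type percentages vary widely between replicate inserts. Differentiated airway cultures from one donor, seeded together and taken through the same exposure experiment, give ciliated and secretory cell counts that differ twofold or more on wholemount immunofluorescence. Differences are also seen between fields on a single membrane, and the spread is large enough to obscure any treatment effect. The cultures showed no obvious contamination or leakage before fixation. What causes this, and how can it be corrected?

The most likely cause is patchy differentiation combined with sampling too few fields. Airway cultures form local clusters of ciliated and secretory cells, so a handful of high-power images can differ twofold even when whole inserts are similar. The quickest test is to tile-scan three existing control membranes. If their overall values converge, sampling is the problem, and if they remain apart, look at staining and then culture.

1. Sampling is too sparse. Scan the whole membrane, or take 10 to 15 fields at preset positions from centre to periphery, excluding the outer 0.5 mm. Choose and focus fields without viewing the marker channels, and count at least 2,000 cells per insert.

2. Staining or imaging is uneven. Mucus blocks antibodies, and wrinkles move cilia out of focus, so suspect this if negative patches follow folds or show cilia in transmitted light. Wash with warm PBS for 10 minutes before fixing, stain all inserts together, mount flat and collect z-stacks. Count cells using ZO-1 or phalloidin outlines as the denominator, since nuclei overlap. Keep washes gentle and identical, as mucin discharge lowers goblet cell counts.

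3. The inserts really differentiated differently. Uneven seeding, evaporation in outer wells and apical liquid pooling are the usual reasons, and they tend to produce patterns by seeding order or plate position. Use early-passage cells, remix the suspension every few inserts, airlift only at full confluence, fill unused wells with PBS and allow at least four weeks of differentiation.

For the next experiment, measure beating area on each live insert before exposure, then balance groups by that baseline and by plate position. Use four to six inserts per condition, treating the insert rather than the field as the replicate, and confirm the effect in further donors. If imaging remains too noisy, dissociate parallel inserts for flow cytometry or cytospin counts, which average over the whole membrane, although fragile ciliated cells may be underrepresented.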